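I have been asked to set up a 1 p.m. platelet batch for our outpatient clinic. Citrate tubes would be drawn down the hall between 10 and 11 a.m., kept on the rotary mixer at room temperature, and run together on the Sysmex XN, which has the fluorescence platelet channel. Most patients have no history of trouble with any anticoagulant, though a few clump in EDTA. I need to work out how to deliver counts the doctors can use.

The mixer is my biggest problem. Platelets clump in rotating citrate, and by three hours the count is down about 30% on either channel. A true 190 × 10⁹/L could go out as roughly 130, even after correction for dilution. A rack would help, but I would still lose about 15%, so citrate does not suit this batch.

First, I will ask for EDTA from everyone who can use it. Those counts barely move over this interval, which settles most of the workload.

Second, where EDTA is ruled out and the sample has to wait, I will order magnesium sulfate. It loses as much as citrate on a mixer but almost nothing at rest. The tubes get inverted at the draw, stand upright for no more than three hours, and get inverted again just before counting. I will select fluorescence, since impedance reads about 10% under EDTA even on fresh tubes.

Third, any citrate count gets run immediately and multiplied by 1.1. I will not allow even a brief stay on the mixer, as fifteen minutes costs about 10%. If that early fall comes from aggregates too fine to score, a clear smear would give me false comfort.

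Fourth, I cannot take it for granted that my EDTA clumpers will keep as well in magnesium sulfate as other people do. I will collect pairs from about ten of them and count at once, then give one tube the real trip down the hall and the batch wait while its partner stays upright and still. After recounting, I will accept handling that averages within about 4.5% of fresh. Failure means removing agitation, or counting earlier if the still tubes fail too.

Finally, a low result from any agitated citrate or magnesium sulfate tube goes out with a handling note and a request for a fresh, promptly counted sample. The loss is too uneven for me to add back.

I will launch the batch with EDTA tubes and count the known clumpers on arrival until their check passes.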